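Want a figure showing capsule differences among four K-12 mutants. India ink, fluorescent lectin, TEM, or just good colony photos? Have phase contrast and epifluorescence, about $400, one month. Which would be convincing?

I'd use good colony photos paired with a simple sugar assay. K-12's capsule material is colanic acid, which is often shed as loose slime and shows well on plates. Photos alone can't rank production or gene expression, though, because a strain that keeps it anchored can make plenty and look only slightly mucoid.

1. In week one, find your conditions. Put the parent and all four mutants on the same plate, both streaked and as 5 µl spots at equal OD. Try LB and minimal glucose agar at 30°C for 24 to 48 hours, since colanic acid production is generally stronger below 37°C. If you can, borrow a wcaJ or cps deletion as a negative control and a lon mutant as a positive.
2. In week two, take the photographs. Use a dark background, low side lighting to catch the gloss, fixed exposure and a scale bar. A phone on a stand is fine. Pour equal volumes and dry the plates identically, because moisture changes how mucoid they look.
3. In weeks two and three, quantify three independent cultures per strain. Scrape growth into saline, record the OD600 and split it. For total polymer, boil half for 15 minutes and spin. For shed polymer, spin the unboiled half at 15,000 g for 30 minutes and take only the clear top zone, since encapsulated cells can resist pelleting. Precipitate each supernatant with three volumes of ethanol, redissolve and dialyse, then measure fucose by the cysteine and sulfuric acid method. Plot total and shed fucose per OD unit, showing each replicate. The reagents should fit your budget, and you'll need a fume hood and acid protection.

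That leaves a week for repeats. India ink is worth adding as a cheap third panel, especially if a mutant's polymer is mostly cell-associated. Use a very thin wet mount under phase contrast, and don't wash the cells, as that strips the slime. A missing halo won't prove that they make none.

I'd skip lectins, which need specificity controls and could use most of your money. TEM is worthwhile only if your claim concerns envelope structure, since routine dehydration collapses the capsule and specialist preparation would probably exceed $400.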